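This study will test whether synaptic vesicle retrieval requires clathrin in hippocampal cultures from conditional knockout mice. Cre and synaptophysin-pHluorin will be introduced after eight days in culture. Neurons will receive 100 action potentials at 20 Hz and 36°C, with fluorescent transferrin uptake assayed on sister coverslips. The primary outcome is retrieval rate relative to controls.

Stopping when transferrin uptake fails could wrongly suggest independence. Retrieval is nearly intact with a quarter of clathrin left, when uptake is largely lost, but collapses around an eighth, even at this temperature.

We will therefore sample daily from about 70% until at least 90% depletion, measured as background-corrected staining relative to untransfected neighbors. Uptake and normalized initial retrieval slope will each be plotted against residual clathrin. Preserved retrieval will establish only tolerance of the depletion achieved. Because findings differ among laboratories, we will verify both thresholds in our cultures.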